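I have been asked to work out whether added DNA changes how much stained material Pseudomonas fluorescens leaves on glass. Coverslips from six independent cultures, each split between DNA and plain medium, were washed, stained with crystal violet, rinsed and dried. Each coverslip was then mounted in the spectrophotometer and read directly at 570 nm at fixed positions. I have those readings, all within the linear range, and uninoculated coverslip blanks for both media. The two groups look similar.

Similar crystal violet readings after a DNA treatment make me ask whether all the dye had a chance to be measured. When stain is extracted into ethanol, an altered biofilm can hold back a larger share, and matching extracts can hide different amounts of bound dye. In that design I would elute the same surfaces again with 10% acetic acid and measure that fraction too.

Here, though, the light passed through the stained coverslips themselves. Nothing was extracted, so tightly held dye was in the beam along with the rest. There is no extraction recovery to differ between groups, and no missed fraction for an acid step to collect.

I will analyze the readings as they are. I will subtract the matching blank, average the positions on each coverslip, and take the treated-minus-control difference for each culture. Then I will report the mean difference with its paired 95% confidence interval, calling staining unchanged only if that interval excludes effects we would care about. My wording will be "stained material," since the dye binds DNA as well as cells.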